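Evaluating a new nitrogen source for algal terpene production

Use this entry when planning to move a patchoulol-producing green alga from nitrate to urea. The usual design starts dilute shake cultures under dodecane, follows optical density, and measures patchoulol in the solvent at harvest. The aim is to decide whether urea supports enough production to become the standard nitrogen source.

A simple comparison could reject urea for a loss partly caused by the collection solvent. In Cyanothece PCC 7425, dodecane at inoculation impairs growth and limonene recovery in dilute urea cultures, although growth on nitrate is nearly normal. If the alga responds similarly, a later overlay may recover some product.

1. Wash the cells twice in nitrate-free medium, so that carried-over nitrate does not feed the urea flasks.
2. Supply 2 mM nitrate to controls for every 1 mM urea, because urea carries two nitrogen atoms.
3. On each nitrogen source, compare 20% (v/v) dodecane added at inoculation, at 72 hours and never. This is the essential step, as tolerance on nitrate does not establish tolerance on urea.
4. Use one starting density throughout. If denser cultures withstand solvent better, uneven inocula would distort the comparison.
5. Compare growth with the solvent-free flasks to separate dodecane inhibition from poor use of urea.
6. Calculate total patchoulol per culture volume, since per-cell values can disguise lost biomass.

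Keep the immediate overlay where growth is largely unaffected. Otherwise, evaluate urea at the timing that recovers more product.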